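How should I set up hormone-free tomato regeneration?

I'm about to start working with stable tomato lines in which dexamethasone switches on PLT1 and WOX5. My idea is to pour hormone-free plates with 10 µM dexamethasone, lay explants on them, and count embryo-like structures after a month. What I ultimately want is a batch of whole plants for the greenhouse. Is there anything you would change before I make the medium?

Best answer: Leave the dexamethasone out of the plates and deliver it in alginate beads. On your proposed medium, these lines become covered in globular structures that stall before forming cotyledons, so you could spend the month and have nothing to pot. Beads produce fewer embryos, but those embryos can become plants.

1. Make the beads by pipetting 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride.
2. Soak them for more than an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8.
3. Move them into the same medium plus 10 µM dexamethasone. Try two hours, which is a guess, as the loading time hasn't been pinned down.
4. Put young cotyledons or first true leaves on medium lacking both hormones and dexamethasone. Set the beads on the upper (adaxial) face, starting with one per explant.
5. From about week four, count cotyledonary embryos per explant. A count of all embryo-like structures would flatter the treatment that gives no plants.
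6. Grow the embryos on, and allow around eleven weeks from induction to shoots.

Is it certain to work for you? No. Beads do yield plants, but their advantage is known for one construct in Moneyberg+. Nor is the reason settled: the arrest might come from competition among embryos, high overall PLT1 and WOX5 levels, or induction lasting too long.

If your construct or cultivar differs, divide matched explants among beads, continuous medium and a seven-day pulse on medium, all at 10 µM. Use several plates each, add solvent-only beads as a control, and compare rooted plants per explant. Keep continuous medium only if it clearly beats the control and neither alternative clearly beats it. Otherwise take the better alternative, or check transgene induction if nothing beats the control. For your first greenhouse batch, use beads.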